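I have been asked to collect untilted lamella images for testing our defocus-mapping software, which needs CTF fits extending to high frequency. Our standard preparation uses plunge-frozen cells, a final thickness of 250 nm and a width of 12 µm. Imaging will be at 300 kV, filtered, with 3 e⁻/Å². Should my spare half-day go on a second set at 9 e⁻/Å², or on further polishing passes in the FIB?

One option measures the same deep object for longer, and the other changes the object. That matters because repetition only defeats random error. If the parts of a sample give signals that disagree in their fine structure, they will go on disagreeing for as long as I collect.

My parts are the layers of the lamella, each making Thon rings for its own defocus. Their outer rings probably smear together. The high-dose set would come back with handsome scores, and I might hand it over as the better benchmark although it reached no further.

What is known for untilted lamellae settles my choice: over about 1–9 e⁻/Å², dose buys confidence but hardly any fitted resolution, whereas thinner areas tend to fit further. I will take the FIB time. First I will plot zero-tilt fit resolution against local thickness from our old tomograms and read off a target, starting from 180 nm or less if the plot is sparse. Then I will polish, stay at 3 e⁻/Å², and confirm both the thickness and the gain, logging score and resolution separately.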